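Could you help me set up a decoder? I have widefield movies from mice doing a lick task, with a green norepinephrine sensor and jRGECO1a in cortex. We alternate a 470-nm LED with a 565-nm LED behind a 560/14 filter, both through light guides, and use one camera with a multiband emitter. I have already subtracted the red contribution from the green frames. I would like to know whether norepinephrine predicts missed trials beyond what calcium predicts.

Check your calcium predictor first, because it may already contain norepinephrine signal. Phosphor-converted 565-nm LEDs have a second peak near 425 nm that can pass a 560/14 and excite the green sensor. Your emitter accepts that fluorescence, and your subtraction leaves it in the red frames.

Put a 450-nm longpass in the 565-nm excitation path, and image a green-only mouse with and without it, since the amount is hard to predict. If those frames dim beyond normal filter loss, record again with the longpass installed. Then redo the subtraction and compare decoders with and without norepinephrine.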